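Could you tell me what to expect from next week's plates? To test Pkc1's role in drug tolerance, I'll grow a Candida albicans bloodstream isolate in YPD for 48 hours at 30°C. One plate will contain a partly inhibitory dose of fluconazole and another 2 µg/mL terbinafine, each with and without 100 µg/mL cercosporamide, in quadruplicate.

Your prediction has to cover how each pair of compounds gets along, as well as what the kinase does. An inhibitor can disable a defence yet also spoil one particular drug's attack, leaving growth unchanged.

Expect cercosporamide to enhance fluconazole, unless your isolate has strong efflux, but probably not terbinafine, despite their shared pathway. The evidence is limited, but it reportedly even makes hypersensitive mutants withstand terbinafine, possibly because the compounds interact and lose activity. Your second plate would then suggest that Pkc1 is dispensable, although impairing it genetically causes hypersensitivity.

Use staurosporine on that plate. Titrate it alone first, including 37.5 ng/mL, and take the highest dose leaving about 90% growth. It should enhance terbinafine, which would support a role for Pkc1 without excluding other kinases. Check each drug separately for wells that grow better with inhibitor than without, and switch inhibitors wherever you find them.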